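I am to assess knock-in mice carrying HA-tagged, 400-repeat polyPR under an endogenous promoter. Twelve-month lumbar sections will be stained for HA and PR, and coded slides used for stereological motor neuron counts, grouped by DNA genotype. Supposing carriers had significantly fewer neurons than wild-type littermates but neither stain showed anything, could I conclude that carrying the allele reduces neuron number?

Counting bias would be the first objection, but the coding handles that. What catches my eye is the pair of negatives from one preparation, since a common obstacle can silence two tests at once. Long polyPR can escape both antibodies in sections, possibly through its conformation, while remaining measurable in denatured lysate.

That may well happen here, but it could mislead me only if my conclusion depended on seeing the protein. My groups come from DNA and my outcome is a cell count, so neither uses those stains.

I will compare counts as usual, with each mouse as one replicate. Given that result, I would report that carriers have fewer motor neurons, with the difference and its confidence interval.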